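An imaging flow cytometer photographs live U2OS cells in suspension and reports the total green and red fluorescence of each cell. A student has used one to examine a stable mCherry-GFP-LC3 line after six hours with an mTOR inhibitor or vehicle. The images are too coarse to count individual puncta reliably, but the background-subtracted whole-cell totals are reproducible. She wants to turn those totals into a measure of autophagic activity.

Begin with the fate of one reporter molecule. It shines in both colours until it reaches an acidic autolysosome, where GFP is quenched. It then shines red until mCherry is digested. Whole-cell totals reflect these two events whether a camera or a photomultiplier collects the light.

Let g and r be the factors by which altered autophagy changes green and red relative to vehicle. The usual ratio changes by g/r, which equals g only if red holds steady. Yet red can fall nearly as far as green within six hours. Whenever g equals r, the ratio is unchanged, however much reporter has been consumed. We therefore need g and r individually.

Treatment can also alter fluorescence independently of LC3, by a factor n for each channel. The observed changes are then g × n(green) and r × n(red). Cells expressing mCherry-GFP without LC3 estimate n, which leads to this procedure.

1. Give that control line every treatment in parallel. Keep all cells alive, since fixation abolishes the pH gradient.
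2. Follow starvation over time and choose an early point when both colours have fallen beyond replicate noise.
3. For each line and colour, compute F = treated median/same-plate vehicle median.
4. Cancel n by taking R = F(LC3)/F(control).
5. Report formation = 1 − R(green) and degradation = 1 − R(red). Negative values indicate inhibition.
6. Plot the two, with thresholds from vehicle variation in at least three independent experiments. Green loss suggests induction, and accompanying red loss supports complete flux.
7. Repeat across doses and in fed and starved cells, each against its own controls. Check GFP-Rab7 turnover and LysoTracker in separate cells to exclude doses that disturb endolysosomes generally.
8. Verify that bafilomycin A1 largely prevents both losses and brief proteasome inhibition does not. Confirm by LC3 immunoblotting with and without bafilomycin.

Laboratories disagree on early red loss, so use step 2 to test that premise. If red proves stable under your treatments, per-cell ratios remain useful.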